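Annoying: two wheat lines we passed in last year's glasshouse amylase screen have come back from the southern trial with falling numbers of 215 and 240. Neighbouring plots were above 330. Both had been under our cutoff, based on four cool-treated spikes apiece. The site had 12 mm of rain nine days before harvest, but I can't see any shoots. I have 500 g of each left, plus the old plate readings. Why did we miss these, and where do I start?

My best bet is late maturity α-amylase (LMA) that escaped your screen. Expression varies greatly among spikes and grains, and the sensitive window is short, so four spikes can pass a susceptible line, especially if cooling was mistimed.

Early sprouting comes a close second. Amylase rises before shoots appear, and 12 mm could be enough if these lines were riper or less dormant than their neighbours. A sample mix-up or test error is less likely.

I'd work in this order, keeping at least half the grain unmilled:

- Reopen the plate readings. One high spike hidden in a mean, values just under the cutoff or weak susceptible checks would make those passes doubtful. Check cooling dates against each line's anthesis too, and which negatives set the cutoff. Tall standards with 7B resistance, such as Halberd, Maringa and Chinese Spring, can express LMA when cooled after warm growth, inflating the cutoff. This may not hold everywhere, so see whether yours read higher than in untreated or winter sets.
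- Examine 100 to 200 grains per line under a dissecting microscope. Swollen embryos or split coats over the germ indicate sprouting, though their absence doesn't exclude it.
- Mill a well-mixed 50 g and repeat falling number in duplicate, measuring amylase alongside and including a sound neighbour if available. Low falling number with normal amylase points to starch properties instead, which you can check by RVA with and without silver nitrate.
- If amylase is high, cut about 50 grains per line crosswise and assay the halves separately. This is the most useful quick distinction: early sprouting concentrates activity at the embryo end, whereas LMA gives similar levels in both halves of affected grains.

Ask the site for flowering dates and temperatures as well. A cool spell around 20 to 30 days after anthesis supports LMA.

If it's LMA, or remains unclear, rescreen 15 to 20 spikes per line across several plants and two runs, tagged at anthesis, with staggered cooling and known checks. Base the cutoff on negatives that normally stay low after cooling, such as Hartog and Janz, verified against untreated plants in each run. Include both the original and trial seed to catch a seed source difference. If it's sprouting, your screen wasn't designed to detect it, so add a dormancy test. Hold both lines back meanwhile.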